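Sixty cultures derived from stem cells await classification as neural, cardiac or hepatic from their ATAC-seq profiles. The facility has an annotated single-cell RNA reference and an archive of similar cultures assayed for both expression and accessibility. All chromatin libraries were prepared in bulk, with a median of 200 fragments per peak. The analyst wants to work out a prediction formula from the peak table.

Random fragment sampling gives a count with mean μ a relative error near 1/√μ. When μ falls below one, as in single cells, pooling into gene activity can repay the loss of enhancers. At μ = 200, that error is only about 7%, so peaks can stay. Using partial least squares, regress ±1 reference labels on normalized RNA to obtain B. Archive expression X then yields scores XB, rescaled to S. Pairing lets us fit S ≈ PC on normalized archive peaks P. Each new culture takes the largest rescaled entry of P_new C.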